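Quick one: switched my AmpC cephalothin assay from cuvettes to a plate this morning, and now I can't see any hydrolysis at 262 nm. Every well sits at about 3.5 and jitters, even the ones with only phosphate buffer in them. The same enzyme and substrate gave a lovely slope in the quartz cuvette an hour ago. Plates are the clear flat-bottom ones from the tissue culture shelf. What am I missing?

It's almost certainly the plate. Tissue culture plates are polystyrene, which absorbs strongly at 262 nm. At an absorbance of 3.5, hardly any light reaches the detector, so the jitter is noise and blanking won't rescue it. An empty well should read just as high.

1. Switch to a UV-transparent plate, such as Greiner UV-Star or Corning UV, or a quartz one. Anyone who measures DNA in plates may have some. Buffer alone should read below about 0.1.
2. Start with 200 µL per well and 100 µM cephalothin, keeping the total absorbance below about 1.5. Leave off the lid and check for bubbles.
3. Expect a slope a little over half that in a 1 cm cuvette at the same concentrations, because 200 µL in a 96-well plate gives a path of roughly 0.55 to 0.6 cm. Use the reader's pathlength correction, or compare the same substrate solution in a well and the cuvette.

If the corrected rate is still low, try 0.01 mg/mL BSA to stop dilute AmpC sticking to the plastic.

If you need data today and can't borrow a UV plate, go back to the cuvette. Nitrocefin at 486 nm also works in your current plates for activity checks or inhibitor screening, though it won't give you cephalothin kinetics.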